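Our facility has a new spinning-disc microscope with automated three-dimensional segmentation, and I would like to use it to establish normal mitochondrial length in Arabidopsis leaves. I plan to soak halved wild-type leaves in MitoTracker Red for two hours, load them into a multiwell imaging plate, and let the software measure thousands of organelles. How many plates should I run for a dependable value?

Change the preparation before adding plates. That staining soak gives longer mitochondria than unstained reporter leaves show, and your software will faithfully measure the extra length on every plate. Repeatable numbers will still be too high.

Get plants expressing a mitochondrial marker such as SHMT-roGFP2. Cut, mount and image each unstained leaf in under four minutes, with no soaking or queuing in wells. This bypasses both the dye and the submersion, either of which might be the cause. Run your segmentation on those stacks and take the baseline from them.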